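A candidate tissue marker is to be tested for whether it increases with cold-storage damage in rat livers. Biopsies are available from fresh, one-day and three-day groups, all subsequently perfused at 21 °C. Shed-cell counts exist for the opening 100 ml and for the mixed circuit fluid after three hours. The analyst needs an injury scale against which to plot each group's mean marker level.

Let h(t) and n(t) be the release rates of intact hepatocytes and all nucleated cells. Neglecting losses, a sample's hepatocyte percentage is 100 × ∫h dt / ∫n dt over its collection window. Severe injury shifts h(t) late, so an opening window can score severe below moderate, making a good marker appear faulty. The window must therefore span the whole recirculation. The mixed circuit fluid already sums both rates, so calculate 100 × hepatocytes / nucleated cells there and plot the marker against that. Treat this lightly tested scale as a group ranking, and verify it against AST.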